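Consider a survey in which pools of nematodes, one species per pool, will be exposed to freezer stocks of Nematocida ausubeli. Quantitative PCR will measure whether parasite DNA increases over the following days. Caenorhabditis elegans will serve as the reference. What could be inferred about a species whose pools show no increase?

Usually a positive reference validates negatives, but that reference saturates. Assume, as a model, that infection probability is 1 − exp(−sd), with susceptibility s and effective dose d. Reducing d leaves this near one when sd is huge, but cuts it proportionally when sd is small, leaving PCR little to detect.

Spores kept a month at −80°C can indeed miss Oscheius tipulae while infecting essentially all C. elegans. That storage reduces d is the likely, unproven step.

Therefore default to fresh spores, and accept negatives only when the least susceptible known host tests positive.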